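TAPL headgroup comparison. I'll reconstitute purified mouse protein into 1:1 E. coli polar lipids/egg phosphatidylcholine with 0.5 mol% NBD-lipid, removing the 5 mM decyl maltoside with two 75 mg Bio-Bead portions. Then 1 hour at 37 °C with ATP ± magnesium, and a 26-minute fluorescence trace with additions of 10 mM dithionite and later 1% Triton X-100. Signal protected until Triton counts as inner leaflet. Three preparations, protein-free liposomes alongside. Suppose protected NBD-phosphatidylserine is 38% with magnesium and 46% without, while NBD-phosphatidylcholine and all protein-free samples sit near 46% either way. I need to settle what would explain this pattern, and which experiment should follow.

Dithionite leakage deserves the first look, because it also lowers protected signal. At 10 mM, dithionite is in roughly thousandfold or greater excess over the dye, so fresh reagent won't run out. It should bleach the outer leaflet within a few minutes while entering sealed vesicles much more slowly. To explain your result, it would have to destroy an extra sixth of the inner signal only when protein, magnesium and NBD-phosphatidylserine coincide. A 0.5 mol% probe is unlikely to change permeability that much, and leaks from residual detergent or protein would affect NBD-phosphatidylcholine too.

Magnesium binding to phosphatidylserine is also a weak explanation, since protein-free liposomes don't respond. However, your comparison doesn't separate ATP hydrolysis from a magnesium effect that requires the protein.

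Transport is plausible in size. A 100 nm vesicle holds roughly 100,000 lipids and 500 probes, so eight points means about 40 probes moved per hour. That is modest for a transporter, and passive return usually takes hours or longer. The direction needs care, though. External ATP reaches only outward-facing nucleotide-binding domains, so conventional export would carry lipid inward and increase protection.

The likeliest explanation is therefore TAPL- and MgATP-dependent net movement of NBD-phosphatidylserine, but not NBD-phosphatidylcholine, to the outer leaflet. Describe that as movement toward the protein's cytosolic side. Next, compare wild type with an ATPase-dead mutant under MgATP, including magnesium alone. If hydrolysis drives the shift, only wild type with MgATP should fall to 38%, with the same late dithionite slope as the others.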